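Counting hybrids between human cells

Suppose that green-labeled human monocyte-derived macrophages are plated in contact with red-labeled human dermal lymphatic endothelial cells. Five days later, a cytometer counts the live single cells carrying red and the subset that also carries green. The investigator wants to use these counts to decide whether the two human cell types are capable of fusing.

The percentage P = 100 × double-positives / all red cells comprises fusion, F, plus engulfment and doublets, B. Since P = F + B, detecting fusion requires F to stand out against B.

In rodent cultures, plentiful serum pushes F toward zero. Then P ≈ B, and capable cells look incapable.

Therefore, allow serum only for overnight attachment, wash three times, and incubate for five days in serum-free, low-glucose DMEM with 1% BSA. Starvation can also raise B, so verify mixed cytoplasm and multiple intact nuclei. Human cells remain untested, so pilot this alongside complete medium while tracking survival.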